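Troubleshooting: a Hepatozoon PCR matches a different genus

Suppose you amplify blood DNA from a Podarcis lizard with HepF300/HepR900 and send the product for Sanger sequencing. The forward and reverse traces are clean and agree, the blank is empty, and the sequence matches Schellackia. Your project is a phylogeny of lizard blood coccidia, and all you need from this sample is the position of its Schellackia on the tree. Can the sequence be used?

The usual approach is to accept a clean trace as read, and its flaw is that it can leave a second parasite unseen. Limited evidence from Podarcis shows that these primers can return only Schellackia or Lankesterella from an animal that also carries Hepatozoon. Anyone counting infections must therefore score such a read as "eimeriorinid present, Hepatozoon undetermined" and retest by melt-curve qPCR.

You, however, only need to place the parasite you read. One sequenced PCR is enough for that, whatever else the lizard carries. Trim the sequence, align it and build your tree.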